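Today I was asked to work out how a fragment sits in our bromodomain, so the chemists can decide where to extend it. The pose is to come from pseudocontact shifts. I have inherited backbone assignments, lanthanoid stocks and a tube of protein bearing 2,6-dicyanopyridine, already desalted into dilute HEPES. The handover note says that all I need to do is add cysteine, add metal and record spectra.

My pose depends on a finished metal site, so both nitriles must react first. I cannot borrow the usual cyanopyridine conditions. With 10 mM cysteine overnight, I would expect no addition in this buffer and only one with salt.

I therefore need **300 mM NaCl together with 0.5 M cysteine**. I will give 50 µM protein half an hour at 25 °C in that mixture, including 50 mM Tris-HCl and 10 mM TCEP, at pH 7.5. Salt dependence is poorly mapped across proteins, so I will verify the 208 Da increase before desalting and adding metal.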